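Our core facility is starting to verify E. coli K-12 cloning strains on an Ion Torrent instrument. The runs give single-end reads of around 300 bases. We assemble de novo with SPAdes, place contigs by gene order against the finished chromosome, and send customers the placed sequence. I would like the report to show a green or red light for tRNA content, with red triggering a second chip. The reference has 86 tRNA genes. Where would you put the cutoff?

Put it far below 86, and do not let it trigger another chip. Your unpaired reads cannot bridge rRNA operons or long repetitive tRNA arrays. Contigs end there, the loci can drop out whole, and placement by gene order discards small leftover pieces. Losing something like half the genes would be unsurprising, and a second chip would meet the same repeats.

First, scan the reference with your reporting predictor. Mark every tRNA in an rRNA operon or in a repetitive tandem array of roughly 300 bases or more. Your starting estimate is the reference total minus all marked genes, with no copy retained for any array. Check the marked loci against your actual contig ends and adjust.

Next, put several trusted strains through the complete workflow and centre the green range on their median, counting only placed sequence. This is essential because the usual K-12 starting figure of 46 applies to 454 with Newbler, and SPAdes may retain different pieces.

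A red light should prompt alignment to the reference, looking for isolated tRNAs missing from unique sequence. Judge depth from coverage and contig number.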